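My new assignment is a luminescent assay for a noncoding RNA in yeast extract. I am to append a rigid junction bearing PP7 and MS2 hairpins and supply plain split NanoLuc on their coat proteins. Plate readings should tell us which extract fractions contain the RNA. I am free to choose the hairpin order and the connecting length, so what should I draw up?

I cannot just pick a length that looks close enough. One rigid scaffold in lysate loses its bright signal between 3 and 11 nucleotides, then regains part at 21. That may reflect helical twist or possibly misfolding. Either way, I should expect the risk in yeast extract too.

M-3-P is my best start: MS2 first, three nucleotides, then PP7, with SmBiT on the MS2 coat protein and LgBiT on PP7's. I will titrate it against no-RNA and binding-defective controls, since excess RNA cuts output. Altering the reporter, junction or spacer would require a brightness screen, so I am ordering M-3-P unchanged.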